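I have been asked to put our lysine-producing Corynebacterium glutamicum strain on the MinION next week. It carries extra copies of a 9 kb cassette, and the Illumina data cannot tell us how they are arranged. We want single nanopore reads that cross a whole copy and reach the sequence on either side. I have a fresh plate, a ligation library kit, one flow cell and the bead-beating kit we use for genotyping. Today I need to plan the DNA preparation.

A pore can only read the length I give it. Beads would leave roughly 2–8 kb, shorter than my cassette, and detergent alone may never open this envelope.

I will use Zymolyase with detergents, aiming for about 20 kb. These cells lack yeast glucan, but the preparation also contains protease, so I must not swap in purified glucanase.

I will spin down 25 ml of saturated LB culture (4,000 × g, 5 minutes). The pellet goes into 2 ml of 250 mM NaCl, 2 mM EDTA, 5 mM DTT, 1 mg/ml RNase A and 2% each of SDS, Triton X-100 and Tween-80, with 30 units of Zymolyase 100T. It gets 30 minutes at 50°C to encourage the protease, then 3 hours at 37°C. Once it is viscous, I will extract with phenol:chloroform:isoamyl alcohol and precipitate with isopropanol, using inversion and wide-bore tips.

The evidence is thin and the protease's role is unproven, so I want a pulsed-field gel before committing the flow cell. Even good DNA may give shorter reads.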